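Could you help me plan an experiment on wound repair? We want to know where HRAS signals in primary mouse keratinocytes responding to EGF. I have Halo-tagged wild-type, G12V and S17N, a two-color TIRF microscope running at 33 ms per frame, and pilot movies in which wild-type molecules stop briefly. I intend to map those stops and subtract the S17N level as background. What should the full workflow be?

Drop the S17N subtraction, because it could erase your signal. Stops report binding to any slow partner, including an activator. For KRAS after EGF, expect the exchange factor SOS1 to be trapped about twice as much as the effector BRAF. This probably explains why inactive S17N, which holds exchange factor tightly, can stop more than oncogenic or wild-type protein.

That picture comes from one EGFR-overexpressing cancer line, and other labs' results are mixed, so test it for HRAS in your cells.

1. List each variant's activators and effectors. Track at least SOS1 and a RAF protein under your EGF treatment. This matters most, since weak SOS1 recruitment could change the ranking.
2. Estimate trapping as Σ pᵢfᵢ, where pᵢ is the fraction of time in each free or bound state and fᵢ is that state's trapped fraction.
3. Make serum-starved or EGFR-inhibited wild-type your low reference.
4. Image below one molecule/µm², before EGF and at matched times afterward. Include two and five minutes, since wild-type may peak and recover quickly.
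5. Begin with tracks of at least ten frames, a 50 nm detection radius and a five-frame minimum residence. Check these against your localization precision. Report trapped time over tracked time, event frequency and zone size.
6. Separately, count molecules as immobile if their 200 ms diffusion coefficient is below the 95th percentile for fluorophores fixed on glass.
7. Compare zone sizes with each partner's. SOS1-associated zones may be somewhat larger, but use whole distributions because the gap is small. Durations discriminate poorly.
8. Image HRAS with SOS1 in two colors, comparing area-normalized pair-distance distributions against an inert membrane protein.
9. Measure GTP loading by pull-down. High trapping with low loading and SOS1 colocalization suggests unproductive upstream binding.
10. Deplete SOS1 and repeat the tracking before claiming that it causes the stops.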